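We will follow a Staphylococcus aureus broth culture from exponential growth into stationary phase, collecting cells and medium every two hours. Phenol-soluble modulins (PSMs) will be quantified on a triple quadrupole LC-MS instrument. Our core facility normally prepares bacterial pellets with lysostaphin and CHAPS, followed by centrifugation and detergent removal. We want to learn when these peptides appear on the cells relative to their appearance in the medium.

The primary outcome will be surface PSM washed from intact cells. We will bypass the facility's digestion, because lysis before CHAPS extraction yields less PSM than a CHAPS wash alone, possibly through adsorption to released proteins or lipids. A mass spectrometer cannot detect peptide discarded during preparation, and an internal standard added after clearing cannot correct for it.

Each fresh pellet from 5 ml of culture will be vortexed for 10 minutes in 300 µl of 6 M guanidine hydrochloride and centrifuged for 5 minutes at about 20,000g. Supernatants will be desalted with recovery checked, quantified against N-formylated standards, and normalized to culture equivalent injected and cell density. Medium will be assayed separately. On SDS-PAGE, washes should show fewer bands than a lysate of equally many cells.

The loss is not well characterized across growth phases, so we will measure it by splitting early and late pellets into intact and digested portions. No lysate value will be reported as a total or used to calculate an intracellular pool.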